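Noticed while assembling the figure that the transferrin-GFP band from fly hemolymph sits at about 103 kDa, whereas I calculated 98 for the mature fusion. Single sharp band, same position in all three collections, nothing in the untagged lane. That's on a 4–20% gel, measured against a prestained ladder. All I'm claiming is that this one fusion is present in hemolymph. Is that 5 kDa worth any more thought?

No, 103 kDa is a good match for a predicted 98. The difference is about 5%, which is within the normal error of sizing by SDS-PAGE. Prestained markers give only approximate sizes that shift with the gel and buffer system, and on a 4–20% gel, 5 kDa in that region amounts to a millimeter or so. A secreted protein may also carry a glycan or two, but you don't need that to explain so small a gap.

The evidence that matters for your claim is already there: a single sharp band near the expected size, reproduced in three collections and absent from the untagged control. It also runs far above free GFP, at about 27 kDa, so you aren't just detecting a cleaved tag.

Mark the ladder positions on the figure, keep the untagged lane in the same crop, and write something like, "Transferrin-GFP was detected in hemolymph at approximately 100 kDa (predicted mature mass, 98 kDa; representative of three collections)." Then carry on with the figure.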